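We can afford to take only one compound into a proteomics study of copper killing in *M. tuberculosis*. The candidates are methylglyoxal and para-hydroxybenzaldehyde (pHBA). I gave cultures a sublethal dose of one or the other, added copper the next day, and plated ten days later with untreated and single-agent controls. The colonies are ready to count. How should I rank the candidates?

An aldehyde's effect on copper survival can reverse with timing. Methylglyoxal sensitizes when added with copper but protects beforehand, whereas pHBA sensitizes given 24 hours earlier and appears protective given simultaneously. Your design could therefore wrongly eliminate methylglyoxal.

Before ranking, repeat with both timings, matched controls and several copper doses. Calculate I = log10(combination / aldehyde only) − log10(copper only / untreated), and compare each compound on the schedule where I is reproducibly negative, indicating sensitization. Evidence for protection is thin, so plate a wide dilution range to measure it.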